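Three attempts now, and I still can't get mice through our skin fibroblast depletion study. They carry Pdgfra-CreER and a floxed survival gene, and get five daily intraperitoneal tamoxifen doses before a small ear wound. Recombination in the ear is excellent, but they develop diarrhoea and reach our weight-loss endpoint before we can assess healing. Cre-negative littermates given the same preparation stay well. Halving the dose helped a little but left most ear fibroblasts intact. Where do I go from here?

Switch to local 4-hydroxytamoxifen (4-OHT) on the ear. Pdgfra-CreER is also active in intestinal fibroblasts that support the epithelium, so systemic dosing is very likely depleting those too. Healthy Cre-negative littermates argue against tamoxifen toxicity alone, and your half-dose result suggests there is no useful systemic window.

I'd pilot it in unwounded mice, about three per group:

- Dissolve 4-OHT in ethanol or acetone and protect it from light. It suits local use because it needs no liver activation.
- Compare 1 and 5 mg/mL as starting points, applying 10 microlitres to each face of one ear daily for three to five days. Keep the lowest dose that works, since topical drug can still reach the circulation.
- Let it dry under brief isoflurane to limit ingestion during grooming, and house vehicle controls separately.
- About a week after the last dose, compare the treated ear, opposite ear, small intestine and colon by PDGFRα staining and recombination PCR. Count fibroblasts, because deleted cells die and PCR can underestimate the effect.

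You want depletion in the treated ear with normal gut histology and stable weight. Wound soon after depletion is established, as surviving fibroblasts can repopulate the area. The opposite ear makes a useful control if it stays unrecombined.

If you saved gut from the sick mice, look now for stromal loss and crypt damage, which is the quickest check of the explanation. Include CreER-positive mice without the floxed allele in the pilot to cover the less likely possibility of Cre toxicity.

If painting doesn't reach enough dermis, try a few micrograms of 4-OHT intradermally at the future wound site, with vehicle-injected controls for needle injury. If it keeps spreading systemically, consider a more restricted driver, after checking its expression in both ear and gut.

Pause the intraperitoneal cohorts, and agree the new route with your vet and ethics committee, keeping daily weights and the same endpoints.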